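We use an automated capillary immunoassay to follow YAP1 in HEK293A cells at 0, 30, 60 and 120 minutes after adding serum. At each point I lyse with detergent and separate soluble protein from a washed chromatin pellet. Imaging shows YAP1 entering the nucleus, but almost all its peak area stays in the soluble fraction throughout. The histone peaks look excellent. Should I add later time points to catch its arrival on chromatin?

Crosslink the intact cells before you lyse them. YAP1 may be reaching chromatin and then leaking away during extraction, a loss that histone peaks cannot reveal and no detector can undo. Plain fractionation generally tracks nuclear entry, but yours disagrees with imaging.

Treat rinsed cultures with fresh 1 mM dithiobis(succinimidyl propionate), or DSP, in PBS for 30 minutes at room temperature. Quench with about 30 mM Tris pH 8.0 for 15 minutes and rinse. Extract without reductant in detergent buffer with 6 M guanidine hydrochloride, which clears most background while linked YAP1 stays behind. Centrifuge at 15,000 × g for 10 minutes at 4°C and give the pellet five PBS rinses. Sonicate in instrument-compatible sample buffer with DTT, then heat to cleave the links. The long incubation may blur closely spaced time points.

Experience with leakage is inexplicably mixed across labs, and this remedy rests mostly on qualitative conventional blots. Pilot it on your instrument with and without DSP, verify actin depletion and see whether the trend follows your images.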